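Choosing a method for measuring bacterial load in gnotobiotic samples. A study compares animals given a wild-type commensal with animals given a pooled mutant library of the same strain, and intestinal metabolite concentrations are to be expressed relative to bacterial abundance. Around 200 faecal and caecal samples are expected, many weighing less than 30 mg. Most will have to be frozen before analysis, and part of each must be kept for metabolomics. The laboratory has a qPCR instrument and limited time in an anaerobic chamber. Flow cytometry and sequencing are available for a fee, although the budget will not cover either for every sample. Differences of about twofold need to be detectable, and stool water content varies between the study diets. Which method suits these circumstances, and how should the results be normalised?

Use qPCR against a single-copy chromosomal gene, with a whole-cell spike-in to correct for extraction losses, and report genome copies per gram of dry material. It suits small frozen samples and needs no chamber time. Plating would be distorted by freezing, while ordinary sequencing gives only proportions.

Choose an essential gene such as rpoB or gyrB, since mutants disrupted there will be virtually absent and both groups should amplify equally. Add a fixed amount of an unrelated organism (not E. coli) before bead beating, and measure its recovery with a second assay. Run triplicates against a genomic DNA standard curve, aiming for 90 to 110% efficiency, and check for inhibition with a tenfold dilution. Include germ-free material, extraction blanks and a shared calibrator, and randomise groups across batches.

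If the library was made by conjugation, surviving E. coli donor could colonise that group and alter metabolites, unseen by your primers. Plate the inoculum under conditions that exclude the commensal, with and without diaminopimelic acid if the donor needs it. Also run an E. coli qPCR on your extracts with a donor-spiked control, confirming positives by culture and a donor-specific marker. If it is present, report both loads, since the metabolites cannot be credited to the commensal alone.

Collect into preweighed tubes and freeze promptly. Ideally, freeze-dry, reweigh and homogenise each sample, then use 2 to 3 mg for DNA and the rest for metabolomics, with a balance reading to 0.01 mg. Drying can lose volatile metabolites, so if short-chain fatty acids matter, split a cold wet homogenate instead. Then estimate dry mass from spare material for each diet, colonisation group and sample type.

Divide metabolite per gram by genome copies per gram. When both come from the same homogenate, mass and water content cancel out. Report both measurements alongside the ratio, and also model log metabolite with log load as a covariate, because the relationship may not be proportional. Analyse faeces and caecal contents separately.

Twofold is only one PCR cycle, so pilot the whole procedure first. With a between-animal standard deviation of 0.2 log10, about eight independent animals per group gives roughly 80% power, and cage effects raise that number.

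Spend the spare budget on bead-calibrated flow cytometry for about 20 samples spanning groups and diets, fixed at collection. This checks that genome copies track cell numbers and can reveal abundant contaminants your primers would miss.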